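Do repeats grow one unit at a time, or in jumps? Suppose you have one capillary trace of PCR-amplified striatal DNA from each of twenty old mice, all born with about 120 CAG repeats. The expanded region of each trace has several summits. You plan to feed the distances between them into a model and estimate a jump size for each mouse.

Your model will turn accidental summits into jumps, so first establish which ones recur. Even with 10,000 genomes, summits can shift and change height between PCRs, possibly because few templates amplify. Evidence is limited, so measure this yourself. Run at least three to five independent PCRs per mouse, match summits within a tolerance well below their spacing, and report each one's detection count and standard deviations. Calculate distances only between reproducible neighbors, carrying their uncertainty into the model. Regular spacing pooled across mice validates no individual summit. If few recur, leave that mouse's jump size unestimated.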